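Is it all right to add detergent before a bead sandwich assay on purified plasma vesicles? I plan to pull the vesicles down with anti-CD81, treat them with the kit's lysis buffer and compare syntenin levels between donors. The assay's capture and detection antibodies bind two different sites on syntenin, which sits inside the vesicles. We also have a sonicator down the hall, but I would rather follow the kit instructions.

Yes, detergent lysis suits this measurement.

Detergent can mislead when a sandwich recognizes two different surface proteins and you expect lysis to erase the signal. With purified plasma vesicles assayed by CD81 capture and CD63 detection, Tween-20 can push the reading up, and someone using it as a negative control may write off real vesicle signal as nonspecific.

Both of your assay antibodies bind a single internal protein. The CD81 step only collects the material, and the readout does not depend on two surface markers staying together. You need to open the membrane so that the antibodies can reach syntenin. Signal after lysis is exactly what you are after, and there is no reason to substitute sonication.

Use equal plasma inputs, and give each donor's sample the same buffer volume and lysis time. Prepare the blanks and syntenin calibrators with the same final detergent concentration as the samples. Then run replicates, subtract the blank and read the concentrations from the standard curve. Go ahead with the kit protocol.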